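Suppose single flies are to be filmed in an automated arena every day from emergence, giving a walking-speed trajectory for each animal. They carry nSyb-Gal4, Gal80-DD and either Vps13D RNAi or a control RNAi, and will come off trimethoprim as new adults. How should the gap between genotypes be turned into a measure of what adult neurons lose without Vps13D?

Write the speed deficit at age t as G(t) = D(t) + A(t), where D comes from knockdown during development and A is the further loss from adult knockdown. The camera records only the sum.

Equating G with A requires D to be small. After rearing on trimethoprim at 25°C it is large, because nSyb-Gal4 stays substantially active and the flies emerge with impaired movement.

Subtracting the first day gives G(t) − G(1), which still contains D(t) − D(1). Developmental damage need not stay constant, so D has to be reduced during rearing.

Growth at 18°C lowers driver output and makes repression by the drug much more complete, leaving about a fifth as many defective motoneurons. Hence use 1 mM trimethoprim at 18°C until eclosion, followed by plain food at 25°C.

Finally, normal movement does not imply normal cells. Compare both day-1 climbing and pre-induction mitochondrial size with the control, expecting mild enlargement in larvae. Assign any starting defect to development, and take the speed gap that opens afterward in cool-reared flies as the adult-onset decline.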